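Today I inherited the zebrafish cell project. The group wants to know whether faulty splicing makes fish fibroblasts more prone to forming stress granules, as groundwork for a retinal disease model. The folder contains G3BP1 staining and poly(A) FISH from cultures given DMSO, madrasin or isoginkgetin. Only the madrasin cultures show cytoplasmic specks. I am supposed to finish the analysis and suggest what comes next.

G3BP1 and poly(A) RNA gather in more than one kind of assembly, so I can only call these specks "stress-like". I need arsenite granules beside them, with separate line profiles for eIF3b, eIF4B and RPS6, using antibodies that recognize the fish proteins. I'll also try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and measure the phosphorylated fraction of eIF2α. In human cells, madrasin specks lack those markers and withstand both drugs. No single test settles it.

The blank isoginkgetin images matter even more. DMSO is blank too, so I couldn't see a loss of assembly, and loss is what splicing inhibition should cause. I'll repeat each treatment with and without 0.25 mM arsenite for the last half hour, recording positive cells and granule area after several pretreatment lengths. If assembly drops, I'll confirm with pladienolide B, sf3b1 knockdown and thapsigargin.

My expectations come largely from one human cancer line. My first bench job is therefore finding an arsenite dose that reliably works in these fibroblasts.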